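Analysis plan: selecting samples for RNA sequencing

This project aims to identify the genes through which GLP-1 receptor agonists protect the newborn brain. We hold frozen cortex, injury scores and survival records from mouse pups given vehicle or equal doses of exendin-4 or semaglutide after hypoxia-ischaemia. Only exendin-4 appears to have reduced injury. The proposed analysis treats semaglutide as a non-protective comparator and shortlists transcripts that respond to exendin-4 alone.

Injured pups can suffer prolonged hypoglycaemia and die on semaglutide at doses tolerated with exendin-4, so this contrast could reflect glucose shortage. Before sequencing, we will compare mortality and measure glucose in a fresh injured cohort, covering every treatment at baseline, 30 minutes, 2 hours and 24 hours. Any fall will trigger retesting of vehicle, full-dose and half-dose semaglutide, with and without oral glucose (initially 2 mg/g, adjusted on repeat readings), because masked protection is likely but unconfirmed. Semaglutide will be labelled non-protective only if it fails with normal glucose and no excess deaths.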